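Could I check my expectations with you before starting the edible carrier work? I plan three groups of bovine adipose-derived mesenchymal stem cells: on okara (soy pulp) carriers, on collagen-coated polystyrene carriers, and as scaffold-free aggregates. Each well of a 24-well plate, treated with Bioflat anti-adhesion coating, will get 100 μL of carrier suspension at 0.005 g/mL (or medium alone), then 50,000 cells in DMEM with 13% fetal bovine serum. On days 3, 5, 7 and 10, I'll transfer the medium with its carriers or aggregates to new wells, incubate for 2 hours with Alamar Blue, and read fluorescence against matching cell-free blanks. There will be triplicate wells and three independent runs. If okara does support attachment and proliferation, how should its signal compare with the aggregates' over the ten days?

I start by asking what differs between these wells besides cell number. Mesenchymal cells denied a surface usually compact into aggregates, divide very little and lower their metabolism, and dye reaches their interiors slowly. Spread cells should therefore give more signal each. That difference won't cancel against blanks, and it could plausibly reach twofold or more, but it favours okara, so it enlarges the expected gap without reversing it. Okara's own fluorescence or dye reduction should largely subtract out, while any dye adsorption would have to be substantial to hide that gap.

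Could cells grow on the well and be left behind, unequally between groups? A large fraction would have to escape an intact coating designed to prevent exactly that. I think this is unlikely, and a glance at the emptied wells would reveal it. The transfer also keeps any such cells from being counted as carrier growth.

Then I wonder about room to grow. Each well gets only 0.5 mg of carrier, which for typical polystyrene beads is roughly 0.2 cm², whereas 50,000 spread cells need roughly 1 to 2 cm². Swollen, irregular okara probably offers more area, but I would still expect crowding and some clumps of cells and carriers. That could limit the rise considerably, although it gives the aggregates no advantage.

So, if okara supports attachment and proliferation, I expect its blank-corrected signal to exceed the aggregates', perhaps only modestly on day 3, with the gap widening as okara rises and the aggregates stay flat or decline. Okara may level off well before day 10, and I would try fewer cells per milligram before treating that as failure. I would take the rise within the okara group as the evidence for growth, and avoid reading the ratio between groups as a ratio of cell numbers.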